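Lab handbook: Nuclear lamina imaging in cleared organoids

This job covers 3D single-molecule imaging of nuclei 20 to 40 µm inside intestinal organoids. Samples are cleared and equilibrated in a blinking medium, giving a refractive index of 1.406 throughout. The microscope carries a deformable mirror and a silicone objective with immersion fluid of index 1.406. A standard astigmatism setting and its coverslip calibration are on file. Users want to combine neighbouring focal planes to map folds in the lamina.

1. Compare the sample and immersion indices. When they differ, even slightly, higher-order spherical aberration accumulates with depth and weakens spot ellipticity despite correction. That calls for stronger astigmatism at depth, chosen by simulation. Here both are 1.406, so the mismatch term vanishes and the standard setting applies.

2. Set the correction collar for the coverslip and optimize the mirror on blinking molecules. The glass and local tissue structure can still distort the wavefront.

3. Add the standard astigmatism at every depth. The calibration curve should stay essentially constant, and unnecessary extra astigmatism would move the spots away from it.

4. Move through focus and watch the spots. They should stretch in perpendicular directions above and below it, and a known stage step should give an equal z shift. This routine check catches a wrongly loaded setting before a long run.

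5. Record overlapping planes and assign z with the calibration on file. The overlap provides shared features for alignment.

6. Correct drift, merge the planes and map the folds. Shared stretches of lamina should coincide, confirming the registration.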